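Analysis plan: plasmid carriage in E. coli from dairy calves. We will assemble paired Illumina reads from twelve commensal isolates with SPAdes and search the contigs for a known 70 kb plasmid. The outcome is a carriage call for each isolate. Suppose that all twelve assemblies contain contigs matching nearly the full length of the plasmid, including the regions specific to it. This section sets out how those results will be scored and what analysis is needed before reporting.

Score all twelve isolates as carriers directly from the contig search. Assembly screening becomes unsafe when a search comes back empty, because SPAdes can leave a whole E. coli plasmid out of both contigs and graph even though the reads suffice to rebuild it. That loss produces false negatives and does not undermine positive calls. Here, every assembly contains the target, including its specific regions, so there is no absence to interpret. We will report carriage in twelve of twelve isolates on the strength of the standard assemblies.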